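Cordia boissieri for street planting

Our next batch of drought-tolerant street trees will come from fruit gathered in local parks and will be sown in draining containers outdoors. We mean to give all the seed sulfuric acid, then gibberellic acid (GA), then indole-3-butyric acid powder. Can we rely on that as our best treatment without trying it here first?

No. Its roughly fivefold advantage over GA in soil is known for just one seed source, location and season.

1. Prepare untreated, GA, acid-plus-GA and fully treated groups from the park seed, because that is what we will sow.
2. Start about 70 of each simultaneously in both dishes and outdoor containers, since dishes alone can favor the wrong treatment.
3. Count for at least two months to include slow seedlings.
4. Drop only steps whose omission costs no container seedlings, as those become our trees.

If sowing cannot wait, apply all three.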